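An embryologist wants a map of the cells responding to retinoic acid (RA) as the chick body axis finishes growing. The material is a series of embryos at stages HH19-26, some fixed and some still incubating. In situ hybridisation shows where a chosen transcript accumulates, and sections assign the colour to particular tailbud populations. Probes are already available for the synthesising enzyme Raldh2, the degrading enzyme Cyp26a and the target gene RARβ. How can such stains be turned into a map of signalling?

Start with how the colour arises. RA binds receptors, the receptors act at a gene's response elements, and a probe detects the resulting RNA. As a qualitative sketch:

stain ≈ detection efficiency × (RA-independent expression + that gene's local response to RA)

Three consequences follow.

First, a weak stain can mean either little RA or a gene that responds poorly in those cells. Strong staining elsewhere establishes only that the probe works. Thus RARβ marks trunk neural tube well but is faint in the HH24/25 tailbud, which makes and releases RA.

Second, changing the gene can change the local response. RARβ uses DR5 elements, which are direct repeats five bases apart. Crabp2 uses DR1/DR2 elements and does reveal tailbud activity. Different receptor combinations might explain this, but that is unproven.

Third, only blocking signalling in the mapped tissue separates the two terms in the brackets. Adding RA merely shows that the gene can be induced.

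These consequences give the procedure.

1. Make an antisense probe from the roughly 414-base Crabp2 coding region with short flanks, checking that the template is not Crabp1.
2. Stain for Crabp2, and stain matched siblings for Raldh2 and Cyp26a to place sources and sinks. Keep RARβ for comparison.
3. In medial sagittal, lateral sagittal and transverse sections, score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately. Expect progenitor staining at HH19-22, neural hinge staining by HH24 and a few distal notochord cells by HH26.
4. Culture HH19-22 tailbuds for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans RA (100 nM). Develop the stains together.
5. Accept the readout if both blocking treatments lower it in most specimens. RA should raise it.

The supporting evidence is qualitative and comes from small samples, so run these controls yourself. The map gives no concentrations, and Crabp2 may also miss some responding cells.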